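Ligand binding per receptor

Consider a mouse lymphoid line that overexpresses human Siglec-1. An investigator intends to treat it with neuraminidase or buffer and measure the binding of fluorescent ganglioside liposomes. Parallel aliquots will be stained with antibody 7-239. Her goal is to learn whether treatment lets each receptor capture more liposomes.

Dividing by 7-239 staining would conceal at least part of the gain, because neuraminidase increases both signals. Surface sialic acids hinder this antibody, most likely by filling the receptor's ligand site, although charge, clustering or the receptor's own glycans might instead be responsible. Brighter staining therefore does not demonstrate additional receptor.

Clone 7D2 rises only slightly and gives a steadier, approximate denominator. Stain a separate aliquot with it, subtract backgrounds, and report liposome fluorescence divided by 7D2 fluorescence for each condition, alongside the uncorrected binding.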